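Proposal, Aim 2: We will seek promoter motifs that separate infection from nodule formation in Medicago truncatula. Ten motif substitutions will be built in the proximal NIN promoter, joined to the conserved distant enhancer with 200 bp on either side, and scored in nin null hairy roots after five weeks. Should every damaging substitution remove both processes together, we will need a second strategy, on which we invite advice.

Review: All ten substitutions share one closely cropped enhancer, so any weakness in it runs through the whole series. A construct with little reserve can fail at several tasks after losing a motif that ordinarily is essential for just one. Why flanking DNA protects against this is unresolved, though it may contribute binding sites or suitable spacing.

If your enhancer is marginal, separable processes could look inseparable, and you might discard the very motif you are seeking. For Medicago this is only a suspicion. In Lotus NIN, however, mutating the Cyclops-binding element removes nodules with a 1-kb enhancer fragment and spares them with about 5 kb, while root hair infection threads are lost with either.

Your second strategy should therefore be a longer enhancer, before any new mutations. Clone the core with a little over 2 kb of native sequence on each side, treating that as a starting size. Compare both lengths against wild type, scoring threads and infected nodules separately. Then retest the damaging substitutions on the longer fragment, counting uninfected nodules as well. If trimming was responsible, one process should return.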